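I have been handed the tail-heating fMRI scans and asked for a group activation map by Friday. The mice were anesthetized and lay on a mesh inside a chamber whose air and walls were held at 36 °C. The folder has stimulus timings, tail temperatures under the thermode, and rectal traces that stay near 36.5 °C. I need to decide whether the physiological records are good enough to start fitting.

Could the warming itself have been painful? That happens when a floor has to replace heat lost to cooler air through a small area of belly, which can reach 44–47 °C with a normal rectal reading. These mice, though, were on mesh in surroundings at 36 °C. They had little heat deficit and no hot surface beneath them, so I can accept the rectal traces as the usual evidence of adequate warming. I will correct for motion, fit the stimulus regressor for each mouse and build the group map.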